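## Fast crawling can hide a balance beam deficit

In at least one mildly impaired mouse line, animals that cannot walk a balance beam often crawl across at about walking speed. Crossing times then look normal, so timing alone misses the deficit. Scoring whether mice walk reveals it. Beam size also matters, because the difference can appear at 10 and 8 mm yet go undetected at 12 and 6 mm.

## Score walking on several diameters

1. Train mutants and wild-type littermates for two days. On the third, film three trials each on 12, 10, 8 and 6 mm beams, widest first. This fixed order mixes the effect of diameter with practice or fatigue.
2. Classify every trial as a walk, crawl or failure, blind to genotype, using definitions fixed beforehand. One suggested rule counts belly dragging or side clasping as crawling, and falls, jumps or rescues as failures.
3. Calculate each mouse's walking success as walked trials divided by all attempts at each diameter. One option is to classify mice by whether they walk at least two of three trials, then compare genotypes using Fisher's exact test, with a threshold of 0.0125 for four diameters.
4. Record time and hindlimb slips over the middle 70 cm of an 86 cm beam, and report both by crossing style.

## What crawling means

Poor coordination is the likely reason for crawling, although fear, motivation or body build may contribute. Before calling it a coordination deficit, check weight, strength and gait. Workable options, not shown to be better than others, are a hanging wire for strength and a horizontal ladder for gait. Examine step length, step timing and interlimb coordination, since ladder times and missteps can also look normal.

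## Check your own line

Results differ between labs. Some lines crawl but are also slower and may slip more, and some deficits appear only or first on the narrowest beam.

Use your videos to compare how often each genotype crawls or fails at every diameter, including the narrowest. Then compare times on the same beam, both between genotypes and between crawled and walked trials. This shows whether crawling hides a deficit from timing, but not why the mice crawl.

## Choose the main outcome

If every mouse walks every trial on challenging beams, use times and slips as usual. If mutants are clearly slower or slip more, keep those measures and report style alongside them. If mutants crawl or fail more often while their times look normal, make walking success a main outcome.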